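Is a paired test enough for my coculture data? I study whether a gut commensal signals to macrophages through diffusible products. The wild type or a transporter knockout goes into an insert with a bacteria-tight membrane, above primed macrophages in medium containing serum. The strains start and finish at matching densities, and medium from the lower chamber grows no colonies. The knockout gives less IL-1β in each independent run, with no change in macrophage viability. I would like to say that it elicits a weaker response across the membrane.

Yes, a paired analysis suits this design. Average the duplicate wells within each run, take logarithms if the scatter increases with the signal, and apply a paired t test across runs. Show the individual pairs and give the effect size with its confidence interval. Include your medium-only insert control, if you have one, so readers can see the baseline.

You may hear that mutant comparisons in serum also require a phagocytosis assay. That advice applies when macrophages can reach the bacteria. Serum opsonins may then favor engulfment of one strain, so identical inocula become different doses inside the cells, potentially creating or hiding a cytokine difference.

Your membrane keeps both strains out of reach, as the sterile lower chamber supports. There are therefore no engulfed bacteria to count, block, or match. The relevant population is the one in the insert, and you have shown that it is comparable.

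If the analysis supports the decrease, your proposed wording is sound. Restoring the gene would help tie the effect specifically to the transporter.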